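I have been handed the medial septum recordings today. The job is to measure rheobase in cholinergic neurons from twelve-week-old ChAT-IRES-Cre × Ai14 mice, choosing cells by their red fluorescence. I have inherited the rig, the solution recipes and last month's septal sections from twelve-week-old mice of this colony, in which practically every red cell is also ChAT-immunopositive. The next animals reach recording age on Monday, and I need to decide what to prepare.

When would red mislead me? An inherited reporter stays on after Cre expression at any age, so it can mark cells of the wrong adult type. That is a real concern with Vgat-IRES-Cre, whose cross can label most cholinergic cells in the basal forebrain. For that driver I would inject adults with about 30 nl of Cre-dependent AAV and record four weeks afterward.

My driver is ChAT, though, and its crosses are normally about as specific here as virus. Since that varies among labs and animals, either route needs a local stain, with double-labeled cells divided by all red cells reaching about 95% or better.

Last month's sections already answer that. They match my colony, reporter, nucleus and recording age, and the overlap is practically complete. Surgery would cost a month without improving identification.

I will use the cross on Monday. As usual, I will look over each mouse's slices for obvious off-target expression, having cut them coronally at 250 µm in cold NMDG solution. Then I will patch red cells with biocytin in the pipette and measure rheobase.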